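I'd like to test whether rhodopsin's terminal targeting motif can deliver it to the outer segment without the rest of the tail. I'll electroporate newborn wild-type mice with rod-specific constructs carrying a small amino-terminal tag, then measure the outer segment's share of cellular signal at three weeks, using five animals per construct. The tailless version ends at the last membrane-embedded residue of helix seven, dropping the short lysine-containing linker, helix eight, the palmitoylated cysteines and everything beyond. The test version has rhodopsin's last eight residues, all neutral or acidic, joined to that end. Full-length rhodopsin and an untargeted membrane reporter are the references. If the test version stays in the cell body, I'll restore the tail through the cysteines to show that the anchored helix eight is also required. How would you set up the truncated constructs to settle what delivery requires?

A targeting motif can only be tested on a protein that gets out of the endoplasmic reticulum, so what else might hold yours in the cell body? The small tag is shared with your full-length reference, which would expose any trouble it caused. Variable electroporation is largely handled by measuring each cell's outer segment share. Native rhodopsin could carry some truncated protein along, but a matched version without the motif measures that background.

The position of the cut worries me more. Positive charges just inside the membrane help set a helix's orientation and hold it in place. Helix seven is already fairly polar, with the retinal-binding lysine in its middle. You would remove its basic cytoplasmic flank and replace it with either nothing or a neutral and acidic peptide. It could then insert poorly, leaving a misfolded protein and perhaps putting the motif in the lumen, where the sorting machinery cannot reach it.

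Both short constructs would then stay in the cell body, however good the motif was. Restoring the tail through the cysteines would probably rescue delivery, but it would return the linker, helix eight and the lipid anchors together. You would credit the anchored helix with a role in delivery when you might only have repaired membrane insertion. I can't be sure your cut would cause this failure, but your rescue could not distinguish the two explanations.

I would therefore end the shortest backbone after the native lysine-containing linker, end a longer one after the cysteines, and make each with and without the last eight residues. Because losing helix eight may itself disturb folding, check all four beside full-length rhodopsin in cultured cells first, staining the tag without permeabilization to confirm surface delivery. Take the pairs that pass into mice. If the motif enriches the short backbone in outer segments, the intervening tail is dispensable in wild-type rods. If only the longer one responds although both are exported, you have good grounds for a targeting role for the anchored helix.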